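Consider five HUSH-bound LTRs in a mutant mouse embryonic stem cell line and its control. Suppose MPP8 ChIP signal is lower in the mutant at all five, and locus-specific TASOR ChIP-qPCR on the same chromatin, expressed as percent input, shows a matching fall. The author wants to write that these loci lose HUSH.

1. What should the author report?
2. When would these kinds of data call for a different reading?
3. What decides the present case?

1. Report HUSH loss at the five loci, citing both measurements.

2. MPP8 misleads when it parts from TASOR. In mouse embryonic stem cells lacking WDR82, its signal scaled to total reads rises at HUSH-bound IAPEz elements while TASOR falls, falsely suggesting HUSH gain. MPP8 is a shared subunit, so alone it cannot settle HUSH occupancy at LTRs or TRIM28-bound sites.

3. TASOR, the defining subunit, was measured in mutant and control at these same loci, and it falls too. That confirms the loss, so the author should keep the sentence as drafted.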